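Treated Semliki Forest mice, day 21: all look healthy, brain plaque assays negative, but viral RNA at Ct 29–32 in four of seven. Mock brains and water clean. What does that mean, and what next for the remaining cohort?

This most likely reflects persistent viral RNA after infectious virus has been controlled, which is well recognised with Semliki Forest virus and other alphaviruses. Antibody suppresses virus production without eliminating every infected neuron, so RNA can linger for months. With clean mocks and water, Ct 29–32 is probably real. For now, report it as no detectable infectious virus, with residual RNA in four of seven.

The main alternative is a low level of infectious virus that the plaque assay missed, particularly if treatment antibody neutralised it during homogenisation. The quickest check is to spike a known amount of virus into treated and mock homogenates and compare recovery. Poor recovery in the treated samples means your negatives are unreliable. Also repeat the PCR from fresh extractions with a standard curve, a housekeeping gene and a second viral target, since the three negatives may simply be near the detection limit.

I'd keep the remaining cohort under the same containment and, if your protocol allows, sample around days 42 and 90. A single antibody dose sometimes only postpones neurotropic disease, though this varies between models, and longer follow-up will show whether it applies to yours. If numbers are tight, choose one late point, after the antibody should have waned. Continue daily observations and weigh them twice weekly, with prompt euthanasia and sampling of any that reach a neurological or weight endpoint. Measure treatment antibody in serum alongside the mice's own response, if your assay can distinguish them.

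At each harvest, take serum and then perfuse with PBS to reduce antibody carryover. Divide the brain consistently for RNA, infectivity and histology, and take spinal cord too. Include antigen and myelin stains, because this virus can cause demyelination in mice that look well. Any untreated infected survivors would help show whether treatment changes persistence.

Falling or stable RNA with negative cultures after antibody has waned would support durable control. Rising RNA, recoverable virus or new signs with viral antigen would indicate recrudescence, and justify testing a longer treatment course. I wouldn't redose this cohort, as that would hide the answer.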